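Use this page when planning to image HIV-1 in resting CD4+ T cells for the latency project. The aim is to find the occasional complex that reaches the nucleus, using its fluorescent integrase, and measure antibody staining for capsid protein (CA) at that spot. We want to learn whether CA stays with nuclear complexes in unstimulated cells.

In SupT1 and activated CD4+ cells, ordinary staining misses nuclear CA, and efficient detection requires PF74 plus methanol. Whether resting cells match them is unsettled, so begin with the pair.

1. Following nuclear entry, incubate with 15 µM PF74 for 2 hours, fix, permeabilize and apply ice-cold methanol for 10 minutes, aiming to give antibodies access.
2. Keep PF74 out of location, integrity and DNA exposure measurements, which it can distort.
3. Check against untreated and singly treated samples. Retain both treatments unless methanol alone stains equally well.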